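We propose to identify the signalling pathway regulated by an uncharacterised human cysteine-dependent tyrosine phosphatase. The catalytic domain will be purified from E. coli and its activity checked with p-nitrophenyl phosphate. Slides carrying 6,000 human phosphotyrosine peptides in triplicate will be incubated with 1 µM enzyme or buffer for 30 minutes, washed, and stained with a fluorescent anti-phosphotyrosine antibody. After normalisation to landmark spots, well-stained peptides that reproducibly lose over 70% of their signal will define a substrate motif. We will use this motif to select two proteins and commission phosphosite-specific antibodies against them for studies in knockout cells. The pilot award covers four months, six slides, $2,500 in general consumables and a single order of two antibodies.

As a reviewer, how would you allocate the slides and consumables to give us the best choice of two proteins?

The single antibody order depends on what a dimmed spot means, and the present design leaves that uncertain. Triplicates, landmarks and the requirement for good staining deal adequately with printing faults and weak spots. Buffer slides cover losses from washing, and the p-nitrophenyl phosphate check will catch an inactive preparation.

The enzyme dose is less secure. At 1 µM for 30 minutes, simple kinetics predicts 70% loss at a catalytic efficiency of only about 700 per molar per second. Good phosphatase substrates can exceed that by orders of magnitude. Surface reactions may be slower, but there is a substantial risk that excellent and mediocre substrates will look alike. Identical replicate slides would merely reproduce that tie.

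Signal can also fall without any phosphate being removed. Enzyme that remains bound after washing could hide phosphotyrosine from the antibody, yielding a convincing motif for binding. Activity against a small soluble substrate does not exclude this. A catalytic cysteine-to-serine mutant would reveal spots vulnerable to masking, or to contaminating bacterial enzymes. However, that mutant can also trap true substrates, so its hits cannot simply be subtracted. Direct measurement of phosphate release is needed to settle them.

Finally, a motif averages over sequences, and a protein that matches it may never meet the enzyme. Candidates are better drawn from actual array hits whose parent proteins are expressed in the intended cells and share the phosphatase's compartment. Even then, peptide preference is only a moderate guide to cellular substrates, although I am confident that verified turnover is a better basis for the order than signal loss alone.

I would assign two slides to buffer, three to active enzyme at 10 nM, 100 nM and 1 µM, and one to the identically purified inactive mutant at 1 µM. Allow roughly $900 for mutagenesis, purification and staining, and $1,600 for about eight soluble phosphopeptides and a malachite green phosphate assay. Choose those peptides from biologically plausible hits that lose signal at the lowest effective dose, and measure their initial rates with both enzyme preparations. Commission the antibodies against the two sites, on different proteins, that the active enzyme dephosphorylates fastest and the mutant leaves intact.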